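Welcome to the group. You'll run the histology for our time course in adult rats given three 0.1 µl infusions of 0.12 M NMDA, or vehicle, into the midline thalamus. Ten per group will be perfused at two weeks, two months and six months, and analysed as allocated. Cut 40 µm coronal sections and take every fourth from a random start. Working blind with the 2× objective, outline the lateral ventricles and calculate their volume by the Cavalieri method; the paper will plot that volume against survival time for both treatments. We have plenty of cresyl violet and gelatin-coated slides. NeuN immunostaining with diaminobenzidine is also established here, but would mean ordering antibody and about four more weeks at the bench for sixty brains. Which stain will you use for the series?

Let's start with what we have to see, which is the boundary between tissue and an empty cavity. Cresyl violet stains the ependymal lining and surrounding tissue well. At 2× we might misplace that edge by 10 µm, which on a ventricle 500 µm wide is about 4% if both walls err the same way. The error is larger where the ventricle narrows to a slit, but it comes from the optics and section thickness, so NeuN would not reduce it. NeuN also leaves the ependyma and white matter unstained, making the roof under the corpus callosum harder to follow.

The strongest case for NeuN is the lesion itself. Months after NMDA, gliosis and tissue collapse can obscure neuronal loss in a Nissl stain, though findings on this vary from lab to lab. That would matter if we were measuring lesion size, counting survivors or excluding misplaced infusions. But we are analysing every rat as allocated, and we are tracing the lateral ventricles, away from the midline target, so a sharper lesion border would change no point on the plot.

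Could processing create a difference? Sections dried onto gelatin slides shrink mostly in thickness, and our calculation uses the cutting interval of 4 × 40 µm, or 160 µm, so that shrinkage drops out. Changes in area during fixation and mounting would affect either stain, and days of free-floating immunostaining would add opportunities to tear thin ventricular walls. Ageing may enlarge the ventricles too, but we have vehicle controls at each survival time.

Sampling is also ample. Assuming the ventricles extend about 6 mm from front to back, we get nearly 40 sections per brain, which should keep sampling error to a few percent, below the usual variation between rats.

Four extra weeks would therefore buy us nothing for this measurement, and I am confident in the choice. We will stain the series with cresyl violet.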